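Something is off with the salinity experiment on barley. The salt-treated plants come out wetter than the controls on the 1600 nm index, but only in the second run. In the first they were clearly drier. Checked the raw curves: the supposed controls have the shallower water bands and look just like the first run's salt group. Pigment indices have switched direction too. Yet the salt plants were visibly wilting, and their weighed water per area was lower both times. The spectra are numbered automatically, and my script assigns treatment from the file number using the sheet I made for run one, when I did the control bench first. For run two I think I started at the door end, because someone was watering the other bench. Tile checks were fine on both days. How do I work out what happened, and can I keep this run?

Your run two labels are almost certainly swapped, and the run should be recoverable. If you started on the salt bench, the old sheet would reverse both water and pigment indices while leaving the weights right, just as you found.

Confirm the order independently of the spectra. Check that the door end held the salt plants, then match file timestamps and the pause between benches against notes, photos or your weighing order. Ask whoever was watering, too. Check the file count for extra tile scans or repeats that would shift the numbering.

If that agrees, make a separate run two sheet, leave the raw files untouched and document the correction. Use group comparisons only if pot order is uncertain. If nothing confirms the order, rescan or report the run as provisional. Next time, put pot IDs in the filenames.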